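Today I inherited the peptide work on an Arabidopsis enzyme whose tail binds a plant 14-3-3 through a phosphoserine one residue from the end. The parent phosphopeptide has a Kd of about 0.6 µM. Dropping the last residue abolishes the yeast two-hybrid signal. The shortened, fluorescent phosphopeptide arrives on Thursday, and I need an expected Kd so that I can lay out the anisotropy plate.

I should plan around 2 to 15 µM, roughly 3 to 25 times the parent's Kd. Yeast must phosphorylate the tail themselves, and losing the neighbouring residue can hinder that as well as binding. My peptide arrives with its phosphate attached, so it could even bind more tightly than a related tail that works in cells. The multiplier rests on just two channel tails, so I will check it for this plant protein by titrating from 1 nM to 100 µM. I will compare phosphorylation separately in a short kinase reaction.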